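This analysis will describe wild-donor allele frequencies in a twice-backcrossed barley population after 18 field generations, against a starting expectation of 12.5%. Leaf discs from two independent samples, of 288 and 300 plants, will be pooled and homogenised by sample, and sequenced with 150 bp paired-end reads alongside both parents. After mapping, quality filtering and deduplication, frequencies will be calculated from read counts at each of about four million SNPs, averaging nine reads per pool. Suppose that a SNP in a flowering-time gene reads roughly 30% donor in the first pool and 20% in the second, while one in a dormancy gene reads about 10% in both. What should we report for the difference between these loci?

We should report that these two SNPs do not establish a difference between the loci, and that neither demonstrably departs from 12.5%.

The limit is the number of reads. At about ninefold depth, 30%, 20% and 10% represent roughly three, two and one donor reads. Combining pools gives about five of 18 against two of 18. The standard error of that difference is roughly 13 percentage points, nearly as large as the observed gap of 15. Sampling about 300 plants adds only two or three points of error per estimate, so read sampling dominates. Agreement between pools is little reassurance, because such small counts often agree by chance.

We will instead combine reads across parent-informative SNPs in a window around each gene, counting each read pair once. Donor segments should be long in this largely selfing population, so neighbouring sites carry nearly the same frequency and can supply hundreds of observations. We will compare those window estimates, with confidence intervals, in both pools, or genotype the two SNPs in individual plants.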